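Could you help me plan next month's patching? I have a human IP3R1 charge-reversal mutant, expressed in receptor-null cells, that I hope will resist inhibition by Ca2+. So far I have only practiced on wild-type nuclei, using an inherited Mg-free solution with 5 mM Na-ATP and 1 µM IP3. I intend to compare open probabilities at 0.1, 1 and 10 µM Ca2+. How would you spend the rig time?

Spend most of it at 100 µM Na-ATP, near the receptor's EC50 for free ATP. Your inherited solution is saturating, which can make a faulty channel inhibit normally, and extra IP3 won't reveal the fault.

Lower ATP pushes the curve rightward, so add 30, 100 and 300 µM Ca2+, using a chelator and measuring the free concentration. Replicate where wild-type activity drops, and look for the mutant staying more active. Then repeat at 5 mM ATP. The evidence comes from just one site, so that repeat tells you whether your mutant is masked too.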